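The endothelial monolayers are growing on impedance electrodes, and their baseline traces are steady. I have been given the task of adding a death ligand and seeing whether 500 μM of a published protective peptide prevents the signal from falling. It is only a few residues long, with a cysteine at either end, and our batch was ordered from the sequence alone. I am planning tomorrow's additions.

Ordering by sequence probably gave us free ends, whereas the published peptide may have been capped. That could turn rescue into killing, so tonight I will compare certificate and methods. H- and -OH mean I should expect injury and request the acetylated, amidated form (Ac-, -NH2).

Evidence for this is limited, so tomorrow's wells get peptide alone, at 10–600 μM under the planned conditions. Because impedance also reflects attachment, I will check ATP and membrane integrity, advancing only doses that preserve about 90% of untreated viability after blank subtraction.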